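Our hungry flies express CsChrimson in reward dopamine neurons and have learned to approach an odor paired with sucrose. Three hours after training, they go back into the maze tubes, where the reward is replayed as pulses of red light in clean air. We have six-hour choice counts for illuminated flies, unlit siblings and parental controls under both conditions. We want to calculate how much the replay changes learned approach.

Each scored fly enters one of two arms. If a fraction p chooses the rewarded odor, the net preference is p − (1 − p), which equals the difference in arm counts divided by their total. Innate odor bias pushes reciprocally trained sets in opposite directions, so average each such pair into one replicate.

Next, ask whether the setting could conceal an effect. That happens when the repeated reward is actual sucrose, which weakens memory in housing-type agar vials without added odor but leaves it intact in maze tubes. Here the replay is direct activation of reward dopamine neurons, which has no such context requirement. The maze data can be analyzed as collected.

Lit and unlit siblings share handling and ordinary forgetting, so calculate D = mean unlit index − mean lit index. For independent groups, its standard error is √(s₁²/n₁ + s₂²/n₂), using replicate variances and replicate numbers. Light could affect behavior by itself, so compare D with the same difference in each parental control. A reliably larger drop in the experimental genotype indicates that activation reduced memory expression.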